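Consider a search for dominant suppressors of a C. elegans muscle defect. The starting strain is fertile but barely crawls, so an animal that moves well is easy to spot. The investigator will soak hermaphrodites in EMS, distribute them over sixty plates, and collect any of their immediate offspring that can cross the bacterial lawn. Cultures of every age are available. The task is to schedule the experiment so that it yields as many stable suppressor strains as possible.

Treat synchronized larvae at about L2, accepting L1 to L3. EMS lesions become mutations only after a variable number of divisions, and early treatment lets those divisions occur in the parent's germline. With the customary late L4s, and especially with adults, fixation may wait until the F1 embryo. The resulting animal, apparently mosaic, crawls well but may transmit nothing. Early treatment usually produces only a handful of mutant siblings, so simply keep one line per plate. Evidence separating the larval stages is thin; confirm inheritance in every candidate's F2.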